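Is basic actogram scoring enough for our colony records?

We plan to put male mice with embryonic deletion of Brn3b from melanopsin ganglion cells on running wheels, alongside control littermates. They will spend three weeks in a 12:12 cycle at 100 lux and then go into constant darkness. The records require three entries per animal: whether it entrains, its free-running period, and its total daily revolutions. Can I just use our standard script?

Best answer: Wheel records reflect a clock set by retinal M1 cells projecting to the suprachiasmatic nucleus. Although called Brn3b-negative, those cells shrink in this knockout, and males entrain with lower amplitude, more daytime running, and earlier, less regular onsets. Basic scoring therefore falls short when someone asks how well the mice entrain, or whether those cells are spared.

Your three entries ask neither question. Period, total activity and a yes or no for entrainment are all handled properly by simple scoring. Run your standard script on both genotypes and enter the values.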